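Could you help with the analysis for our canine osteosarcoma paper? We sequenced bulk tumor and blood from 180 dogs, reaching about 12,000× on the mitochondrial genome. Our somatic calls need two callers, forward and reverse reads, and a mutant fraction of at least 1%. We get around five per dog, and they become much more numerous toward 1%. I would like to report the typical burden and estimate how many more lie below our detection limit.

Please hold off on extrapolating, because that rise toward 1% may be systematic error. Your callers share the same reads, errors can affect both strands, and blood can narrowly miss a cutoff that the tumor passes. More depth would not fix this.

First, make a trusted set from concordant calls above 5% in tumor and below 1% in blood, with two or more supporting reads on each strand. Mask error-prone sites using dog coordinates.

Second, plot its substitutions by strand and trinucleotide context, keeping the control region apart.

Third, and most importantly, make the same plots for 1–2%, 2–3% and 3–5%. Weaker strand bias or extra transversions, particularly T>G, suggests false calls.

Publish the burden above 5% unless each bin you add looks like the trusted set. That default rests on limited human tumor evidence, so let your dogs' spectra decide. It also discards some real mutations. Describe abnormal bins as unresolved, and if they matter to the paper, retest a subset using fresh, error-corrected libraries.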